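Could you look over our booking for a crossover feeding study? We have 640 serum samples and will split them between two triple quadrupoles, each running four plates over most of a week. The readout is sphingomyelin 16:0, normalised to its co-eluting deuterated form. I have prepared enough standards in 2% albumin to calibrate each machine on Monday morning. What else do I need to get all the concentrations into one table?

Prepare standards for all eight plates, and quantify each sample against the acceptable curve nearest in time on its own machine. Even a lipid's deuterated twin does not guarantee a steady ratio. Should the slope fall by a fifth, Monday's calibration would make Friday's sera read a fifth low.

Fit each curve individually, weighted 1/concentration, then calculate concentration = (area ratio − intercept)/slope. Randomise diets across the queue and spread six pooled controls through each plate. You cannot predict the direction of drift, so confirm that those controls show no trends or steps before merging the tables.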